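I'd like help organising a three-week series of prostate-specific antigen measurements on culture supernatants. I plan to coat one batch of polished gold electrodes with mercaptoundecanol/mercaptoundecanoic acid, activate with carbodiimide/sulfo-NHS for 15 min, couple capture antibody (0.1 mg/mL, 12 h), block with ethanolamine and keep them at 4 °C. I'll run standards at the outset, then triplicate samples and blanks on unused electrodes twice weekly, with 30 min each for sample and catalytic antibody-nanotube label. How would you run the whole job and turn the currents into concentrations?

I'm relying on one calibration for three weeks, so I first wonder whether stored electrodes will lose sensitivity. Thiols can oxidise and antibodies can unfold, and a loss of roughly 20% would start to distort trends. But eleven-carbon chains pack tightly, the antibody is covalently attached, and cold, wet storage is gentle on both. I'd expect modest drift, comparable to electrode scatter, provided nothing dries out.

I also wonder about medium proteins altering the background. Blocking, rinsing and tenfold dilution should make that small, and putting standards in equally diluted medium covers it.

So I'd keep the plan. I'd count one electrode per measurement: 21 for six standards and a blank in triplicate, then, for each of six sessions, three per sample, three blanks and three mid-range controls, plus spares. I'd store them sealed in sterile buffer in the dark at 4 °C, use one refrigerated label batch, resuspended each time, and freeze clarified supernatants and controls in single-use aliquots. Each session would use identical 30-minute incubations, washes and temperature, with fresh substrate solution.

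I'd read current at one fixed potential, subtract that session's blank, and interpolate on the initial blank-subtracted curve, using a line where the response is linear or a four-parameter logistic otherwise. Then I'd multiply by the dilution factor, rerunning anything above range at greater dilution. I expect the initial curve to serve throughout without a storage correction, and would recalibrate only if controls moved beyond about 15–20% of their assigned value.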